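A bacterial pellet, rolled gently in its tube, can take longer to disperse when the cells carry a certain surface protein. Yet I read that the same cells can look ordinary in settling and biofilm tests. Settling also requires them to meet and sink, and biofilm staining requires them to grip a surface.

What I take from this is that two negative tests can agree simply because each asks for more than the property being sought.

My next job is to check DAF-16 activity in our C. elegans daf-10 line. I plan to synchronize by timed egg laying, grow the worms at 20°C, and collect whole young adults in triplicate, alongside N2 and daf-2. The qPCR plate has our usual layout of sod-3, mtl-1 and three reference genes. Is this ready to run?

I too have two tests with a condition attached. DAF-16 activity is my cohesion, and these reporters are my settling and staining, since they register it only if it raises those particular transcripts. In young daf-10 adults neither rises, although longevity largely requires daf-16. The reason is unknown. With daf-2 responding nicely, I would probably have trusted a false negative.

The plate needs changing, because this mutant's signature is mostly reduced expression of DAF-16-repressed genes. I will add dod-24, dod-17 and T19D12.4, plus sodh-1 as a tentative induced marker, and average −ΔΔCt within each direction.

Unlike the pellet test, my replacement is no more direct than the original, and these genes have other regulators. I will therefore seed all plates from one culture and start crosses to daf-16 and daf-12 nulls. Each double will be compared with its single null, and I will attribute a change to DAF-16 only if removing daf-16 significantly weakens it.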